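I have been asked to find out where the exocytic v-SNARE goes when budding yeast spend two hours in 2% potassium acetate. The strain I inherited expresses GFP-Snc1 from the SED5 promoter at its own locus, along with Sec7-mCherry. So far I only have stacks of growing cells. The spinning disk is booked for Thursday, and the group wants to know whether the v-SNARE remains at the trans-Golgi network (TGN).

This strain could mislead me. At such low expression, Snc1 turns diffuse in nearly every starved cell, while its paralog Snc2 stays bright on a few enlarged TGN puncta. I would overlook compartments that still carry a v-SNARE. I will therefore put one GFP on the N-terminus of Snc2, at its own locus under the SED5 promoter, and keep Snc1 for comparison. Starvation can also release peripheral Golgi proteins, so I cannot trust Sec7 unchecked. I will use the integral membrane protein Drs2 with three C-terminal mCherry copies, and count cells with foci before measuring overlap.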